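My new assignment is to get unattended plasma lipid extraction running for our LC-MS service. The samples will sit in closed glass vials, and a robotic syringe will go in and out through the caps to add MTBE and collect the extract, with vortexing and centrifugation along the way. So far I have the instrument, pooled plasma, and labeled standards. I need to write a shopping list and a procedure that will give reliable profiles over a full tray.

The closure is my biggest decision. My instinct is PTFE/silicone, since it reseals and has an inert face. But that face will fracture after repeated piercing, and I have to assume vortexed MTBE will reach every layer. The silicone would release polysiloxanes, which can suppress ionization and waste fragmentation scans. Pre-slit septa probably do the same, and red rubber backing is only a partial improvement.

I will buy plain PTFE discs with nothing behind them, expecting those peaks to shrink by a factor of a hundred or more. A blunt needle can core the discs, and a bottom-port cone can still clog, so I will also order a conical side-port needle, point style 5.

My procedure will run in this order.

1. I will add labeled standards before extracting. Because the discs cannot reseal, I will hold waiting vials at about 4°C and process them promptly.
2. In a 2 mL vial, I will bring 25 µL of plasma to 800 µL in 50% methanol.
3. I will add 750 µL of MTBE, vortex, centrifuge, and take about 520 µL from the top layer.
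4. To recover more phospholipids and lysophospholipids, I will repeat with 600 µL of pure MTBE and take about 860 µL. A premix with methanol and water could separate in the reservoir.
5. I will tune the withdrawals to my actual phase volumes, leaving about 100 µL of organic phase at the end to avoid the interface.

This advice rests on a single platform, so I need my own check. Blanks under both closures will get every puncture and vortex, and I will compare their polysiloxane ladders, spaced at 74.019 Da. I will look for debris and leaks, weigh pierced vials over the longest wait, and then measure recovery, linearity, precision, and carryover.

I won't promise extra identifications or store samples under pierced discs. Our ordinary injection vials can keep their PTFE/silicone caps.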